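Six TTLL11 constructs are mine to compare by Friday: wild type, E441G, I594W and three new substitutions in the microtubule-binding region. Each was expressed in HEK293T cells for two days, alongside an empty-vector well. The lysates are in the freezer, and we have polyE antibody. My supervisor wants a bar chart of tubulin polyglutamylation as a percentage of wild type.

The decision that matters is which band I call β. These cells contain an unidentified TTLL11 substrate that runs between the tubulins and stays glutamylated when microtubule binding fails. Taking the next band down from α, or one wide box, could give a defective mutant a tall bar. E441G cannot serve as a blank for it, since the signal requires active enzyme.

I will cast a 10% gel with 74:1 acrylamide:bis, 375 mM Tris at pH 9 and 0.1% Sigma L5750 SDS, load within the linear range, and start with 150 V for 80 minutes. After probing with polyE, I will mark α and β using their own antibodies and draw three separate boxes.

β is my readout because α is mostly tyrosinated here and is a poor substrate. With R as β polyE over total tubulin, each bar is 100 × (R_mutant − R_empty)/(R_wild-type − R_empty), provided expression is comparable.

Only qualitative blots support the middle band, so I594W is my check. It should keep that band and lose β signal. Otherwise, I will revisit my assignments.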